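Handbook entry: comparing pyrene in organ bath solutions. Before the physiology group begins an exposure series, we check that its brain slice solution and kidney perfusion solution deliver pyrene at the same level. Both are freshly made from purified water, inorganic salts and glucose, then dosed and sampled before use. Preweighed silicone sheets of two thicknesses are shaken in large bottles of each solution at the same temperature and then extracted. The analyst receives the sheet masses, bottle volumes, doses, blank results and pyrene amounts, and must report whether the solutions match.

Use the amount of pyrene per initial mass of silicone, without further adjustment.

1. Read the composition of each sample, because it decides the calculation. Sheets placed in tissue homogenates absorb lipid, which carries additional contaminant into the extract. That uptake varies by organ and cannot be predicted from fat content, so such sheets are corrected individually by their weight gains. These solutions contain only water, salts, glucose and the dose, and have never touched an organ. There is no lipid to absorb.

2. Subtract the procedural blank from each extract result to obtain A. This removes the pyrene contributed by solvents, glassware and handling.

3. Calculate C = A/m, where m is the clean, dry mass of the sheet before exposure. The extracted pyrene was dissolved in the polymer itself, so this is the true polymer concentration.

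4. Add up the pyrene on all sheets from a bottle and confirm that it is below 5% of the amount dosed. Sheets that take more lower the level they are meant to measure. If the check fails, repeat with more solution or less silicone.

5. Compare C between thin and thick sheets. Thick sheets equilibrate more slowly, so a lower value in them means that the exposure should be repeated for longer.

6. Average the sheets within each bottle, and use replicate bottles to estimate uncertainty. Sheets that share a bottle cannot reveal variation in dosing.

7. Divide the mean for the kidney solution by the mean for the brain solution, and report the ratio with its confidence interval. At equilibrium and at one temperature, equal concentrations in the same silicone indicate equal chemical activity. A ratio clearly different from one can be read as a real difference between the solutions.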